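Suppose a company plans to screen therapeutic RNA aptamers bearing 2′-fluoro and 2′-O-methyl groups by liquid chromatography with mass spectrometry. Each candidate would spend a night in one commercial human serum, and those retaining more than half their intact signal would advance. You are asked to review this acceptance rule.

**How does the signal fall?** Serum nucleases cut the aptamer, and greater activity shortens its half-life.

**Why is the rule unreliable?** Half-lives differ more than tenfold between human sera, so the bottle chosen can determine the verdict.

**What should replace it?** Add at least three identically handled human sera without heat inactivation, and sample from minutes onward. Include a comparable approved aptamer's oligonucleotide to gauge harshness, never as a pass mark. Given severalfold differences, try keeping every serum and reporting each separately, which will support a ranking if the order holds throughout. Reject the single-bottle rule.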